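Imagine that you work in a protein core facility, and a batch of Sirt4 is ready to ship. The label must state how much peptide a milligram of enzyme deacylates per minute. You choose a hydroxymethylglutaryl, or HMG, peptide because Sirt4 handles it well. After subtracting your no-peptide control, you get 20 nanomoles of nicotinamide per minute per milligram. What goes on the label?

Probably something nearer eight. Even a good substrate can waste NAD⁺, and this one makes Sirt4 split it while often keeping its own HMG group. Only about two nicotinamides in five come with product. Your control can't help, since without peptide that extra hydrolysis never starts.

Now, two in five is a tentative figure, so check it before printing. Measure deacylated peptide by LC-MS against standards, and divide by the blank-corrected nicotinamide from the same incubation. Multiply your twenty by that fraction, and you have the deacylation activity.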